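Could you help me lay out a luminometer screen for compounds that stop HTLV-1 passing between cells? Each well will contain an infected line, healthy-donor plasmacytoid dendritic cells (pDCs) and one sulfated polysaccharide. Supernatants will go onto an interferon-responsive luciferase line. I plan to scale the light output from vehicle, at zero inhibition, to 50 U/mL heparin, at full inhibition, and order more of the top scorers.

A ranking on that scale could come out upside down. Heparin at your dose increases pDC contacts and interferon, while transmission does not detectably change, so your best "inhibitors" could be the strongest enhancers of sensing. The increase is unexplained and apparently rests on one infected line. Your line and your other polysaccharides need testing directly.

1. Make the envelope's receptor-binding domain your inhibition control, and move heparin among the test compounds.
2. Add a transmission plate of infected cells and reporter T cells, with the same vehicle and inhibition controls. This plate should drive the ranking, since your present luciferase line reports only interferon.
3. Compare each compound with vehicle across doses, keeping interferon comparisons within a donor. Use 20,000 cells of each type and collect supernatant at 20–24 hours.
4. Stimulate pDCs with a TLR7 agonist, with and without each compound. Suspect a direct effect if the response moves, and call sensing blocked only if it holds while co-culture interferon falls.

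Reorder only compounds that lower the signal on the transmission plate.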